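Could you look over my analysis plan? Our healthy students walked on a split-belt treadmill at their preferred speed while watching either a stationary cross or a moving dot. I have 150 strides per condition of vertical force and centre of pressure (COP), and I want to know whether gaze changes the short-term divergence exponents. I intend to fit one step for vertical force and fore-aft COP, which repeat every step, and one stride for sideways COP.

How often a signal repeats does not tell you how long its divergence keeps rising. Expect roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for sideways COP and longer again for fore-aft COP. Your windows would cut both COP rises short. These durations were judged by eye on limited evidence, so confirm them in your plots.

Spline-resample the unfiltered data to 200 points per stride. Embed with each signal's first mutual information minimum as the delay, checking five dimensions with false nearest neighbours. Follow nearest neighbours from different cycles and plot their mean natural-log distance, y, until it settles.

Now choose the window by height. With R = max(y) − y(0), start where y first reaches y(0) + 0.1R and stop where it first reaches y(0) + 0.9R. The fitted slope is your exponent per stride.

Check that each line follows the fast rise, since a dominant slow tail defeats this rule. See whether the gaze comparison survives slightly different thresholds and curve lengths, test speed as a covariate, and also report conventional fits when citing published values.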